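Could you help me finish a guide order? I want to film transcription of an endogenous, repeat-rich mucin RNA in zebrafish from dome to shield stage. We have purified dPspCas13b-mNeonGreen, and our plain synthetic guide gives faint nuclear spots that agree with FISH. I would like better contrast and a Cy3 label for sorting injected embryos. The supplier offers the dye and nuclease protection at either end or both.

Order 5′-Cy3-spacer-repeat-3′-OH, and write "direct repeat unmodified" on the form. The ends are not equivalent, because PspCas13b must recognize the 3′ repeat, and Cy3 there can erase the signal you already have. On the 5′ spacer, the dye alone should improve contrast. Adding 2′-O-methyl phosphorothioate to the first three spacer nucleotides is optional, and you need no 3′ protection for these stages. Few designs have been tested, so compare yours with your plain guide and a non-targeting one. Judge success by green nuclear puncta, since Cy3 fluorescence only confirms delivery.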